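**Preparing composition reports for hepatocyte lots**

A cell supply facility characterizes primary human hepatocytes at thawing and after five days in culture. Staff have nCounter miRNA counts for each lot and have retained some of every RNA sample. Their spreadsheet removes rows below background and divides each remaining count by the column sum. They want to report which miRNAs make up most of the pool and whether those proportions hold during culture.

**What can go wrong**

The column sum includes only what the panel detects. Losing a species with share f multiplies all remaining shares by 1/(1 − f), and no rescaling recovers it. For example, the human v1 assay can fail to register miR-124 in induced neurons despite qPCR indicating that it dominates. Support for that example is limited, its cause is unknown, and it does not show that any liver probe fails.

**Diagnosis**

1. Start from liver biology and list what should be plentiful, such as miR-122 and miR-192.
2. Restore the deleted rows and consult the probe list. Send expected species with no probe or little signal to qPCR first.
3. Add two or more anchors, meaning miRNAs that both methods quantify comfortably above background, plus a few others to check agreement. Anchors need not stay constant in culture.
4. Assay the retained RNA. Compare ΔΔCq fold changes, referenced to 5S rRNA for example, with those from counts normalized to the positive controls. Detected miRNAs should agree.

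If the expected species are tracked properly or prove scarce by qPCR, no repair is needed.

**Repair**

5. For every lot and day, convert the missed target using each anchor in turn: target counts = anchor counts × 2^(Cq of anchor − Cq of target). A target crossing threshold three cycles before an anchor thus receives eight times its count.
6. Enter the mean estimate in place of the failed value. Recalculate the column sum, every proportion and the rank order, and identify the entry as qPCR-derived in all reports.

**Before release**

State the range across anchors and repeat the ranking with each separately. Treat proportions as approximate unless target and anchors were calibrated with synthetic standards, since the formula presumes comparable reverse transcription, near-doubling each cycle and representative anchor probes. Challenge any suspect probe with known positive RNA.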